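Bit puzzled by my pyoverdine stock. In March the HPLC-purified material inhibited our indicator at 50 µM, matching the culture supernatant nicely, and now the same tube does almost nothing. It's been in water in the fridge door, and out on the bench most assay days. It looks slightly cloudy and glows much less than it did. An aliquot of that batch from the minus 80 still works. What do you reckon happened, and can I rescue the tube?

Most likely something has grown in the tube and degraded the pyoverdine. Cloudiness in an aqueous stock that is often opened and warmed points that way, and the working frozen aliquot clears your indicator and assay. I'd discard it, since filtering won't restore degraded material.

It could also have picked up iron, which quenches fluorescence and abolishes inhibition, although that takes a lot of iron in a concentrated stock. Light and warmth may have added chemical breakdown, but explain the cloudiness less well.

If you want to know which it was:

1. Look at a drop under the microscope and plate 10 µL on LB or R2A for a few days at room temperature. Cells or colonies confirm contamination.
2. Spin some down and compare its spectrum with the good aliquot in the same pH 7 buffer. A reduced peak near 400 nm suggests loss of pyoverdine, while broad shoulders around 460 and 540 nm suggest the iron complex.

Iron-loaded material can be stripped with 8-hydroxyquinoline and repurified, but that is only worthwhile if you're very short.

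Next time you thaw good stock, filter-sterilise it and refreeze it at minus 80 in single-use plastic tubes, protected from light. Repeat any important assays that used the fridge tube, as its potency may have been slipping for a while.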